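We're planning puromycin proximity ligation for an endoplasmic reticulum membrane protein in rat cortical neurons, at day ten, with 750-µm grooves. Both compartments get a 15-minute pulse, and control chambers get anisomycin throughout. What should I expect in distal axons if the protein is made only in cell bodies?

Quite possibly puncta above your control. You're labelling a prolific producer while it is connected to the place you measure, and a little escaped product can make an idle neighbour look active. When plasma cells are loaded into tiny capture particles, stray antibody likewise makes non-secretors score positive.

Your prolific producers are the cell bodies. Labelling them alone can give axonal signal across 750 µm within 15 minutes, possibly through fast transport or puromycin spread. Anisomycin everywhere silences every source, so you could wrongly conclude that axons make the protein.

Give puromycin only to axons, at the lower fluid volume, fix immediately, and confirm that cell bodies are unlabelled. Reverse the arrangement in sister chambers to measure crossover into axons. Define background by pretreating axons with anisomycin before their pulse.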